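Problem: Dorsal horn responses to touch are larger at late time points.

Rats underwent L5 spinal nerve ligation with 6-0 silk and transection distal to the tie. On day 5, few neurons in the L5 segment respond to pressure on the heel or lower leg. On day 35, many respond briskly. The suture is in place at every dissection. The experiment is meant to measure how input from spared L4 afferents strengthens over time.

Possible cause: L5 may have reconnected. Its axons can leave the nerve just above the silk and travel around it, so a sound knot proves little. Conduction from the sciatic nerve can return by day 14, and paw innervation by days 21–28.

Check: Turn to the ventral face of the ligature under a dissecting microscope. Early regrowth is translucent and easily missed, whereas older regrowth is white. In separate animals, record from centrally cut L5 dorsal root filaments, 30–50 µm thick, during sciatic stimulation and skin probing. Cover most of the root. Regrowth may depend on surgical technique, so use your own operated rats.

Remedy: Collect baseline responses, mobilize the stump, and transect it together with every new strand at the original injury site. Repeat the measurements straight afterward. Finish by confirming that sciatic stimulation no longer drives the L5 root, leaving this until last because it destroys the root.

Interpretation: Attribute only the surviving responses to spared afferents. Report both sets of measurements, since re-cutting can eliminate most spontaneous L5 discharge and may shift dorsal horn excitability. Label unchecked day 35 recordings as potentially mixed input.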